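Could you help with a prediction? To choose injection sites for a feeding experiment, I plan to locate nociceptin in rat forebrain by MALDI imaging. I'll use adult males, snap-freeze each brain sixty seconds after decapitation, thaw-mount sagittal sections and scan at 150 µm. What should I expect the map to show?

Nothing in that sequence permanently disables the tissue's enzymes. Until something does, whole molecules keep being turned into pieces. Worm RNA fragments during slow, warm lysis, probably because nucleases get to work before they are inactivated.

Your equivalents are peptidases, active up to freezing and probably again as sections thaw. Expect little or no nociceptin signal, so you could reject perfectly good injection sites.

Sixty-second freezing won't preserve this peptide, but heating beforehand makes it detectable. Preheat a conductive stabilizer to 95 °C, load the whole unfrozen brain, evacuate the holder and start the structure-preserving program within a minute of decapitation. Let it finish before freezing for storage at −80 °C. The brain will flatten a little and develop small voids, neither of which spoils a 150 µm map.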